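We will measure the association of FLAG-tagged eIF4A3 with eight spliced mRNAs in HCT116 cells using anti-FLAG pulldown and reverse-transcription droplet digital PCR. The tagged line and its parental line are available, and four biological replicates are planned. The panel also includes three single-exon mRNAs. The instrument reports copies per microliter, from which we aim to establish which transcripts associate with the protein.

Background will be defined for each amplicon by an identical anti-FLAG pulldown from parental cells. Single-exon mRNAs will form a comparison class expected to bind weakly, because eIF4A3 crosslinks to such RNAs above control levels. Absolute counting does not remove the bias from dividing by a bound reference.

Each line will supply its own input, and no-RT reactions will check for DNA. After correcting for dilutions, percent input will be 100 × f × (IP copies / input copies), with f equal to input volume over lysate volume per pulldown. Enrichment will be tagged recovery over parental recovery. We will present both recoveries and analyze log ratios across replicates. Parental counts below the quantification limit will be replaced by that limit, giving a minimum enrichment.

Evidence on intronless binding differs between laboratories, and its size in this assay is unknown. A single-exon transcript will therefore qualify as a negative only if its recovery resembles the parental value and is unchanged by confirmed depletion of the fusion protein.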